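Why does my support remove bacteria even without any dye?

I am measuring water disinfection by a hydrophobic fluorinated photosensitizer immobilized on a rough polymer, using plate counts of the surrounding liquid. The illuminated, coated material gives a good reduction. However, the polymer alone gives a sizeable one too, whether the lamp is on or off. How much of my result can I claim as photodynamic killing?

You may be able to claim nearly all of it. The missing measurement is the coated material with the lamp off.

Equal losses on lit and unlit polymer suggest adhesion. It is tempting to subtract that, or even to expect a hydrophobic coating to catch more cells. Yet a fluorinated coating can all but stop the loss, in which case subtraction underestimates your killing.

Run all four combinations together, in triplicate or more, with matching roughness, loading, aeration, temperature and timing. With L = log10(initial / final), and assuming independent losses, calculate:

Effect = [L(coated, on) − L(coated, off)] − [L(bare, on) − L(bare, off)]

Your bare runs agree, so the last bracket should be near zero. If L(coated, off) is also negligible, claim essentially the whole reduction and mention the bare loss separately.

Don't skip that run, because the evidence for lower adhesion covers just one strain and coating in buffer. If it shows considerable loss, or you must rule out attachment caused by light, recover and plate the attached bacteria and compare total survivors.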